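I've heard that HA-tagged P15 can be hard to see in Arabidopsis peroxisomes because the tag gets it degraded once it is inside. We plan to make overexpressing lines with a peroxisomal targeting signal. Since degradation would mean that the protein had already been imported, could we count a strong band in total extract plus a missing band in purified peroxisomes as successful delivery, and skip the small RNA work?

Start from what produces the band. It reflects the protein present at harvest:

Protein present = protein imported − protein degraded − protein exported.

A value near zero could mean import followed by loss, very little import, or none. Tag-driven degradation is just one possibility, and the tag's role is itself unestablished. Strong expression cannot separate these cases, so your shortcut would pass a construct that never enters.

The fusion can, however, deliver detectable small RNA while barely showing on the blot. Cargo therefore supplies the missing evidence, provided that three other explanations for it are controlled.

1. RNA might copurify without targeting, so prepare peroxisomes in parallel from lines with and without the signal. Use 20 g of unfrozen rosettes each, after 16–20 hours of darkness.
2. The control might lack the cargo, so confirm it in both total RNA samples.
3. Organelle recovery might differ, so require similar hydroxypyruvate reductase levels.

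Now probe both fractions for cargo, and load more protein for the fusion than for the marker. If both are undetectable, call import unproven. If cargo arrives only with the signal, keep the line.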